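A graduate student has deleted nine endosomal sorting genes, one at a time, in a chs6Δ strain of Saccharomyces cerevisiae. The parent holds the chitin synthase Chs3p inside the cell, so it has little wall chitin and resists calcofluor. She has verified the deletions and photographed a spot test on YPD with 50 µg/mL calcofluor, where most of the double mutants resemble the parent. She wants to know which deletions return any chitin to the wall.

**1. Can she rule out the resistant strains, or should she double the dose?**

She should do neither. YPD at 50 µg/mL can hide partial restoration, while YPD at 100 µg/mL can inhibit trafficking mutants that have gained no chitin.

**2. What should she pour instead?**

She needs synthetic complete agar with 50 µg/mL calcofluor, on which cells reportedly make more chitin. Before adding dye, she should mix 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, into 900 mL of cooled medium to prevent precipitation. She then spots tenfold dilutions with and without dye, incubates at 30°C, and compares each strain with chs6Δ on days two and three.

**3. How will she know the answer is trustworthy?**

The supporting evidence is thin and comes from one background, so she should pilot the plates first. The right dose is the lowest that separates the weak suppressor chs6Δ apl6Δ from chs6Δ while sparing chs6Δ apl1Δ, which has no extra chitin. Reproducibly inhibited strains and doubtful negatives then need a direct chitin measurement.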